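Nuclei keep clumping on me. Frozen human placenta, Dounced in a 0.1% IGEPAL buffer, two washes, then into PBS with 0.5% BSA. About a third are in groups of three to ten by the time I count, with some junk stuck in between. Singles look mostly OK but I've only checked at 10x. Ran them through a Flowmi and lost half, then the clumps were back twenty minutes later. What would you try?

My best bet is that damaged nuclei are leaking DNA, which glues the rest together with debris. Clumps that return after filtering suggest the suspension is still sticky, so more Flowmi passes will just cost you nuclei.

Look at 40x to 60x with DAPI first. Blebbed nuclei and blue strands between them mean damage. Smooth nuclei in DAPI-negative material point to matrix, fibrin or leftover cytoplasm. Tight clusters already present straight after Douncing may be syncytial knots or incompletely released syncytiotrophoblast, although those wouldn't explain new clumps forming.

For the next prep, I'd halve the IGEPAL to 0.05%, limit lysis to about five minutes on ice including Douncing, and use the fewest strokes that release nuclei. Start with 25 to 50 mg of villous tissue in 2 ml, avoiding clots. Dilute with several volumes of wash buffer and strain at 70 then 40 µm before spinning, so you aren't packing nuclei into the junk. Wash once, at 300 to 500 g for five minutes in a cold swinging bucket, and resuspend gently with a wide-bore tip.

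Raise the BSA to 2% in both the wash and final buffer, with RNase inhibitor if this is for RNA. About 2 mM MgCl2 helps keep chromatin compact, provided your assay allows it. Hold them at no more than about 1,000 nuclei/µl in low-bind tubes, and filter just before counting and loading. Avoid DNase if you're heading into sequencing.

If the nuclei are intact and debris is the glue, mix the suspension to 25% iodixanol and spin it through a 29% cushion at about 10,000 g for 20 minutes. If they're still trapped in cytoplasm, keep the 0.1% IGEPAL and add a few tight strokes instead. Sorting singlets is the fallback, though discarding clusters can underrepresent syncytiotrophoblast.

Compare old and new conditions on one piece of tissue, counting immediately and after 30 minutes. I'd go ahead once about 90% stay single.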